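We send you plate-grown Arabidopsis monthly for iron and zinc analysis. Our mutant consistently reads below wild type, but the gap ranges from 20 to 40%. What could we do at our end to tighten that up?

The best first step is to grow mutant and wild type side by side on the same plates and calculate the gap within each plate. That cancels much of the variation in pouring, light and drying. Your result already sounds real on this medium, and with only three or four replicates, a true gap of 30% can easily read as 20 or 40%.

Aim for six plates per batch, pooling 15 to 20 shoots per genotype from each. Alternate which side each genotype occupies and shuffle plate positions. Try to send at least 5 to 10 mg of dry material per sample, since weighing error and background matter more in small samples. If needed, pool matching pairs of plates.

Next, standardise the harvest, because a little adhering medium or root can shift iron considerably. Cut shoots with a ceramic blade at the same age and time of day, rinse briefly in 1 mM EDTA and twice in ultrapure water, then blot and dry at 65 °C for two days. If you need roots, send them separately after about ten minutes in cold 2 mM calcium sulphate with 10 mM EDTA, followed by water rinses.

The gap may also really change with metal supply. Agar brings variable amounts of iron and zinc, so reserve one lot each of agar and salts, buffer with 0.5 g/L MES at pH 5.7, and pour a fixed volume. Use seed from parents grown together.

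If you use premixed MS, ask the supplier whether it contains citrate, which our analysis can't detect. Citrate can lower seedling iron and change the zinc gap between genotypes, even on shared plates. Your mutant may not respond, so check by making MS from individual salts and comparing the gap with 0, 50 and 100 µM citrate at matched pH.

Your old reports are the quickest guide to where to start. Isolated high iron values suggest contamination, while all elements moving together in one sample suggests weighing or drying error. Tight replicates with shifts between months point to growth conditions or the analytical run. To separate those, include a portion of one large, well-mixed batch of dried powder in every shipment. If its readings move too, tell us so we can check our end.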